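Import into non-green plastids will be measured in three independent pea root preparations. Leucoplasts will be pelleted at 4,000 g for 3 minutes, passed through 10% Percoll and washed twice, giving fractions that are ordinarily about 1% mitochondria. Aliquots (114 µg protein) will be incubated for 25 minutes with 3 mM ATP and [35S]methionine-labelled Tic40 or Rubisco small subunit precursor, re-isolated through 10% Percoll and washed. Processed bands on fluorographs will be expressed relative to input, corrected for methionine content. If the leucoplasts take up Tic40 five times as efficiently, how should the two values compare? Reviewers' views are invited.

The corrected Tic40 value should be about five times the Rubisco small subunit value. For example, if 2% of the small subunit input is imported and processed, roughly 10% of the Tic40 input should be.

Pea mitochondria can import some chloroplast precursors, so their contribution is worth estimating. At about 1% of the fraction, they supply roughly 1 µg of the 114 µg of protein in each reaction. They would have to be about a hundred times as active as the leucoplasts per unit protein to produce an equal signal, and there is no reason to expect that with plastid precursors. At comparable activity they would add about 1%, well below the usual variation between preparations and far too little to create or hide a fivefold difference.

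Expressing each processed product relative to its own input allows for differences in translation yield, while the methionine correction accounts for label removed with the transit peptide. With the intermediate and mature Tic40 bands both counted as imported protein, the ratio can be read as relative leucoplast import efficiency.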